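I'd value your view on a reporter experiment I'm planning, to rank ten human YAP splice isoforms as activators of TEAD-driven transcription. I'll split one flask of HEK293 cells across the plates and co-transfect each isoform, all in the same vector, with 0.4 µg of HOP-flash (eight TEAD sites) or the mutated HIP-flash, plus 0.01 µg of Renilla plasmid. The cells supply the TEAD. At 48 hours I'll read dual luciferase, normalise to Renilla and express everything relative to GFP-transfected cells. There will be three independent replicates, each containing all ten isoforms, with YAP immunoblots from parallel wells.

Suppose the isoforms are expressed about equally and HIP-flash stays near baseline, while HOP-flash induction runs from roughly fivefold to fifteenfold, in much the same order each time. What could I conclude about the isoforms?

Because YAP depends on the cells' TEAD to reach the reporter, variation in TEAD2 or its paralogues between cultures could change the signal. To create a false ranking, though, it would have to track particular isoforms, by up to threefold, in all three experiments. Your isoforms share cells from one flask and all appear in every replicate, so a TEAD difference between runs would raise or lower them together. Limiting TEAD might compress the range, but would hardly invent a reproducible order.

Normalisation could also mislead if the isoforms affected the Renilla promoter differently. An effect large enough to explain your spread would shift the normalised HIP-flash values too, and those stay near baseline. Similarly, roughly equal immunoblot signals make abundance an unlikely explanation for a threefold range, although small expression differences could swap close neighbours.

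You could therefore conclude that the isoforms all activate transcription through TEAD sites and differ reproducibly in strength, by about threefold from weakest to strongest, when expressed at comparable levels in HEK293 cells. I would report the ranking, treating isoforms with overlapping values as ties. It measures overall activity in these cells, including nuclear localisation, Hippo regulation and cofactor recruitment, so it does not by itself say which of those differs, or whether native target genes in other cells follow the same order. Comparing pairs that differ by a single spliced segment would show which segments matter.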